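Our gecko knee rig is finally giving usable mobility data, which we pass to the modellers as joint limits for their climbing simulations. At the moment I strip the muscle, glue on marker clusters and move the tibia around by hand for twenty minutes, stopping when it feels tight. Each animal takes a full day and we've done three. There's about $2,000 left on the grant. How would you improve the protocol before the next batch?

I'd spend the money on replacing "feels tight" with a measured torque, since the modellers' limits currently depend on your hand. A small load cell on a known lever arm, with an amplifier and logger synchronised to the cameras, should cost a few hundred dollars. Calibrate it with small weights, and use a spare knee to choose a cutoff where the torque curve steepens but well before damage. Hanging weights over a pulley are a good cheap fallback.

Make the manipulation systematic too. Step through flexion in 15 to 20 degree increments, exploring long-axis rotation, abduction and their combinations at each step. Plot cumulative envelope volume from your existing trials to see when it plateaus, as you may not need twenty minutes. Precondition with five to ten gentle cycles, keep the joint wet with saline, and repeat the first sweep at the end to detect loosening or drying.

Record a short trial before stripping the muscle if you can mount the clusters, to see how much the muscle restricts passive motion. Reusable printed clamps and light marker mounts will save setup time, and the remaining money can go on micro-CT to register markers to bones.

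Give the modellers each animal's coupled envelope and torque-angle curves, so they can fit soft stops. Tell them that a live knee may exceed these limits, because individuals vary and a safe cutoff only shows how far you pushed. They should run both measured and widened limits, using the spread among animals as a starting margin, and check against live climbing poses if any are available. Run the old method on the next animal too, to link your first three to the new batch.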